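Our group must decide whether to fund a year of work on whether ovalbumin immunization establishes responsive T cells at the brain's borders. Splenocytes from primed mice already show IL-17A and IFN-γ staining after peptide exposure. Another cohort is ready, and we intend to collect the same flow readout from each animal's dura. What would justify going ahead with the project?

The decision depends on whether peptide raises the cytokine-positive fraction in primed duras beyond the controls. Work backwards from how that difference arises.

Each fraction p comes from n surviving T cells and has a counting standard error of √(p(1−p)/n). At 5%, that is about one percentage point for 500 cells and three for 50. Subtracting an independent control adds its variance too. A dura starts with few T cells, so losses can hide a real response, and selective death can distort its size.

Copying the spleen workflow would mean culturing dissociated dural cells, which reportedly survive substantially worse than cells stimulated within the tissue. You should therefore give the peptide to the intact dura and release the cells only afterwards.

1. Perfuse to clear circulating cells, then lift each dura out whole in ice-cold PBS. Include unprimed mice and no-peptide duras.
2. Culture for 4 hours at 37°C under 5% CO₂ in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL cognate peptide and brefeldin A diluted as supplied instructions direct.
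3. Move the tissue into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Maintaining brefeldin A and adding back cells pelleted from the culture medium are reasonable, though untested.
4. Vortex, triturate, strain through 70 µm mesh and give two cold PBS washes.
5. Transfer to V-bottom wells for viability and surface staining, followed by fixation, permeabilization and cytokine staining.

Support for the survival benefit is thin, so first run both sequences on spare matched duras, checking viability, live CD4+ numbers and signal over intact tissue given brefeldin A alone.

A response that consistently exceeds both controls across mice supports funding. A negative result from a few dozen survivors leaves the question open. Any comparison with spleen must acknowledge the different preparations.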